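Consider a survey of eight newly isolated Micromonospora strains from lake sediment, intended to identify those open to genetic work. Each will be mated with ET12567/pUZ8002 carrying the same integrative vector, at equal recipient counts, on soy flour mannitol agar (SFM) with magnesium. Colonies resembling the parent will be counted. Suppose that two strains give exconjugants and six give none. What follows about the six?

The survey judges several unfamiliar organisms under one condition. Such uniformity looks fair, but it cannot separate an organism's ability from its response to the condition chosen.

Here the ability is plasmid uptake, and the condition includes the mating agar. In the related genus Streptomyces, a strain that appears wholly refractory on SFM can conjugate well on casein starch agar. The evidence is narrow and the mechanism unknown, so a similar effect in Micromonospora can only be suspected. If present, it would make the survey underestimate the number of usable strains. The six have failed this protocol, and no more can be said.

The check is to include casein starch agar beside SFM from the outset, both with 10 mM MgCl₂. Verified exconjugants appearing repeatedly on just one would show that the medium decides the outcome. A methylating donor such as S17-1 belongs on each agar too, since it can improve Streptomyces yields more than tenfold. Plates should be kept at least ten days, and longer for slow growers. Late, shiny, nonsporulating colonies should be restreaked under selection without added magnesium or calcium, and tested for both integration junctions before any strain is scored negative.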